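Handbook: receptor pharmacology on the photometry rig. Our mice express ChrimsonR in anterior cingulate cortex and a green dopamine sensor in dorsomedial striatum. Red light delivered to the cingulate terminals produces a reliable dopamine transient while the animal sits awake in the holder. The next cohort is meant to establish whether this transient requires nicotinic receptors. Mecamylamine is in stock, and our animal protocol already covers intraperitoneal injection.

An unchanged transient after injection could be wrongly reported as nicotinic independence. Even 10 mg/kg can spare optogenetically evoked dopamine while strongly reducing sensory responses.

1. Implant an optofluid cannula, because its combined fiber and drug channel delivers the antagonist where you stimulate and record.
2. Stimulate every 30 seconds for 7.5 minutes to give each session its own baseline.
3. Infuse fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min for 10 minutes. Slow delivery limits tissue disturbance.
4. Repeat the recording with identical light settings so that the peaks are comparable.
5. Infuse saline in the same mice on separate, counterbalanced days, because fluid and rundown can also shrink signals.
6. Take peaks within two seconds of stimulation and compare 100 × post-infusion peak / baseline peak between drug and saline. Expect the drug to remove somewhat over half.

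These settings rest on limited evidence. Concentrated mecamylamine can also block NMDA receptors, so check that evoked acetylcholine survives the infusion before calling the effect specific.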